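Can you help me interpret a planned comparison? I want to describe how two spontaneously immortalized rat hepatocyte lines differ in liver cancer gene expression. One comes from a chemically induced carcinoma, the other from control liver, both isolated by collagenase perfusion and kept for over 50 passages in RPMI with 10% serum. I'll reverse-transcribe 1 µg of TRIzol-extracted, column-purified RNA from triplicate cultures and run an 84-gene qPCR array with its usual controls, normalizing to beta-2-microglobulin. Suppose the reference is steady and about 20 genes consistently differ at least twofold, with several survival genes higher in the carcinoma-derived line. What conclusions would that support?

If I imagine this comparison misleading someone despite clean array controls, I look first at what happened before the RNA was extracted. Each line has been through spontaneous immortalization and over 50 passages, and selection in culture can readily shift genes twofold, including survival genes. Triplicate cultures share that history, so they can't reveal it. That would matter greatly if I claimed that tumour origin caused the differences. But the aim is to describe these two lines, and a difference acquired in culture is still a real difference between them. To undo that description, expression would have to fluctuate by about twofold from one culture to the next, which the consistent results argue against.

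I also consider whether normalization could manufacture the pattern, since beta-2-microglobulin can change in tumour cells. It would need to differ by about one cycle between lines to create a false twofold change. With equal RNA input and a steady reference, that explanation doesn't hold up.

I'd conclude that, under these culture conditions and at these passages, the lines differ reproducibly in about 20 of 84 liver cancer-associated transcripts, with several survival genes more highly expressed in the carcinoma-derived line. That is a sound answer to your descriptive question, and I'd report the genes, directions and fold changes, calling the comparator an immortalized line from control liver. The survival genes are reasonable candidates for follow-up, while greater resistance to apoptosis, or the presence of the same pattern in the original tumour, would be separate claims to test.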